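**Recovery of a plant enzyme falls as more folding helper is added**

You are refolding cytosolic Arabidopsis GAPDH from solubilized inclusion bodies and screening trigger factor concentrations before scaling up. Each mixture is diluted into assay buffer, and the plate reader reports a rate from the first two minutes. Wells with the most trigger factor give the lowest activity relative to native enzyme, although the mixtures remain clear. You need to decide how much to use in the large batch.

**Likely cause.** The reading may end before the enzyme has assembled. Subunits can reach a nearly native state on trigger factor, and the chaperone left after dilution rebinds them as they seek partners. Activity then builds over ten minutes or more. Adding chaperone prolongs this lag, so a fixed early window overlooks a growing share of usable protein.

**Remedy.** Lengthen the run and fit each well where it is fastest.

1. Test the mixture with the most chaperone first. Read every 10–15 seconds for a trial period of 30–60 minutes, and choose a duration that extends well beyond the lag.
2. Repeat the screen with identical enzyme concentrations and dilutions, including matched native enzyme and an enzyme-free blank. Provide substrate for the whole run, and begin reading at once.
3. Calculate moving-window slopes, using enough points that noise cannot set the maximum. Fit the steepest sustained linear section in each well.
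4. Subtract the blank slope from every fitted slope. Divide each sample value by the native value and multiply by 100. This yield includes subunits capable of assembling.
5. Extend each fitted line back to the starting absorbance, and report that time as the lag.
6. Record longer if a curve is still steepening. If exhausted substrate or accumulated product bends it over first, give the yield as a lower bound.

**Confirmation.** Do not assume that every GAPDH behaves alike, since the supporting evidence is narrow and mostly concerns refolding on ice. Verify that extra chaperone lengthens the lag and that extra enzyme at the same chaperone ratio shortens it. Activation in the well should be much faster than refolding from denaturant; otherwise, late slopes may include new folding. Tryptophan fluorescence can help show whether the bound protein is close to native.

**If recovery stays low.** A large chaperone excess can still reduce apparent yield. Choose the batch concentration from the recalculated values.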